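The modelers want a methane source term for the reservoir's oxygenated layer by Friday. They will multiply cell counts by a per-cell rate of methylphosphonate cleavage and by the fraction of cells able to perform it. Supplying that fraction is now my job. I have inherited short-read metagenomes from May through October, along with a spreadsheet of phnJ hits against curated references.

Any error in my fraction passes straight into their flux. Curation doesn't stop phnJ from exceeding a required partner roughly tenfold, or rising while that partner falls, so I need phnI and phnM alongside it.

I'll compute (hits ÷ length ÷ mean copies per carrier) for each, over the average (hits ÷ length) of several universal single-copy genes. Do the levels match, do the same lineages supply them, and do they move together monthly? If so, the modelers get one number, labeled genetic potential. If not, they get all three, with the lower, taxonomically credible values as provisional inputs.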